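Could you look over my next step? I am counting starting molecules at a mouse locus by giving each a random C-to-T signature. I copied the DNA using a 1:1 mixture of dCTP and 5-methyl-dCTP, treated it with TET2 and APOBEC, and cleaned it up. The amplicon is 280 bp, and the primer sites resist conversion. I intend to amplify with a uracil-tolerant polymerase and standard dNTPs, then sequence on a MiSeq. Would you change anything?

Once deamination is complete, each molecule's signature is fixed, and PCR preserves it whether C or methyl-C is placed opposite G. The choice of nucleotide at this stage is therefore mainly a question of yield.

Yield becomes a concern when TET2/APOBEC-treated templates are around 10 kb long. Those can fail with standard dNTPs, and supplying 5-methyl-dCTP again during PCR can rescue them. Your amplicon is only 280 bp, and no such need has been shown for short libraries. Go ahead as you planned.

Use your uracil-tolerant enzyme with 200 µM of each standard dNTP, or its supplied master mix, and follow the manufacturer's cycling conditions for short products. Include a no-template control, stop at the fewest cycles that provide enough material, and confirm the size on a gel.

Once you have reads, verify that about 40–60% of cytosines outside the primer sites have converted. Group the reads by signature, allowing for sequencing errors so that one miscalled base does not create an extra molecule. The number of groups estimates how many templates you recovered.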